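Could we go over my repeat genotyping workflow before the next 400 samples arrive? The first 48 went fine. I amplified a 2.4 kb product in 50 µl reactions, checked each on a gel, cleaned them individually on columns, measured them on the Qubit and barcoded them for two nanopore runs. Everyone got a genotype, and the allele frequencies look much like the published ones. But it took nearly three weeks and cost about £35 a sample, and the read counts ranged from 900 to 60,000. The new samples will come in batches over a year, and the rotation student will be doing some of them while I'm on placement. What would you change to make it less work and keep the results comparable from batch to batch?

I'd move to plates and barcode during PCR, so you can pool before cleanup.

1. Add universal tails to your primers, run 15 µl reactions, and add barcodes in a short second PCR.
2. Replace individual columns and Qubit readings with a plate fluorescence assay, pool equal amounts, and bead-clean once at 0.6×. Gel only controls and a few samples.
3. Run up to 96 together, aiming for 500 to 1,000 reads each if downsampling your existing data preserves the calls. Wash and reuse flow cells, alternating barcode sets.
4. Include a blank and the same three controls every batch, including a widely spaced heterozygote. Size them once by capillary electrophoresis before calling counts exact.
5. Fix the polymerase, cycle numbers, basecaller model and rerun threshold in writing. Switching models can shift repeat counts even at high depth, so keep raw data for re-basecalling everything together.

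Before leaving, have the student retype 16 of the original samples this way, testing both protocol and handover.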